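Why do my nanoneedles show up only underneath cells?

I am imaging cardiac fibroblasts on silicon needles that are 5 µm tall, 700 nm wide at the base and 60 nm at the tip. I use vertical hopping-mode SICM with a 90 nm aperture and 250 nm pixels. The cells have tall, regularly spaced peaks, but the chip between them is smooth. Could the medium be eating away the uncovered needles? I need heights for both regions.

Best answer: They may well still be there. Your wall angle is arctan[(700 − 60)/(2 × 5000)], under 4° from vertical, and your tips are smaller than both aperture and pixel. Beside such a wall, the current can stay above the setpoint almost down to the chip. Membrane probably widens the covered needles enough to register. Denser pixels will not make bare walls block more current.

Lean the pipette, together with its hopping direction, to around 33° above the chip. For isolated needles, hop more than 5/sin 33°, about 9.2 µm. Expect shadows of 5/tan 33°, about 7.7 µm, and rotate the sample for the far sides.

Needles will initially resemble steps. Correct the slope and compute height as w sin 33° + u cos 33°, taking w back along the pipette and u perpendicular and upward.

This behaviour is not well characterised, and sideways contact remains possible. Test your settings on a known array, use electron microscopy to confirm shape, spacing and lack of damage, and recheck noise on a grid while tilted.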